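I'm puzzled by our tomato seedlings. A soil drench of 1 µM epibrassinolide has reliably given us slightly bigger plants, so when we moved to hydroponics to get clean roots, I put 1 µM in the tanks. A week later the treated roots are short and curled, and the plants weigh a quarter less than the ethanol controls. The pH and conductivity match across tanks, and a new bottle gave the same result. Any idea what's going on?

You're almost certainly overdosing them. Soil binds and breaks down much of a drench, whereas your tanks bathe the roots continuously in the full 1 µM. At that level, epibrassinolide inhibits elongation and curls roots, partly by stimulating ethylene production.

Start fresh seedlings at 0, 0.01, 0.1, 1 and 10 nM, with equal ethanol throughout, and redose at each solution change. Clean the tanks and replace the tubing first, since residue could swamp these doses. Measure roots at three days and weigh plants at one to two weeks. I'd expect any benefit at or below 1 nM, and curling means you're still too high.

If none improves growth, try a 0.1 µM foliar spray with the tanks covered, or return to your drench and wash the roots at harvest.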